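Testing a photoacoustic scanner, which detects absorbed light as sound, calls for a target with a known spectrum. I read that indocyanine green in thin PTFE tubing can instead give a ring and a shifted peak, probably because the dye collects on the wall. The scanner may get the blame.

Electron microscopists have related trouble when asking whether microtubules attach to isolated cell structures. The plastic support film holds microtubules by itself, inflating contact counts, so they block it with warm serum and inspect empty grids. Either way, the holder seems to join the experiment.

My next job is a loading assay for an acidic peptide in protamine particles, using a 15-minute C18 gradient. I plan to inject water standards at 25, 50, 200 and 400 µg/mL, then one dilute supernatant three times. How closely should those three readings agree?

All these injections share one set of surfaces, and a surface that gathers molecules can later shed them. My flow path probably corresponds to the tube wall or film, with the 400 µg/mL standard stocking it. I would expect the first supernatant reading to be at risk of running high. Even if the others agree, depleted standards could make loading look too low.

Acidic peptide can carry into the next injection, particularly without protamine, and raising the acetonitrile may achieve nothing. After removing particles, I will add 10 µL of 1.5 mg/mL protamine to 190 µL of each supernatant and standard. That 75 µg/mL rests on thin evidence, so I will require a clean protamine-only blank after the top standard before trusting the triplicate.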